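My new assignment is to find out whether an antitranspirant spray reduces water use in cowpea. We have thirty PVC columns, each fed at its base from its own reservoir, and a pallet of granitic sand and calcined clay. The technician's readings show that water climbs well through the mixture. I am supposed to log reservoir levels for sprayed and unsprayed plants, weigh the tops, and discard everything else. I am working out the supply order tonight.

Ordinarily, people buy polyethylene sleeves only when they need to slide roots out, but that assumes the sleeve has no bearing on growth. Soybean in wick-fed sand and clay can become stunted and shallow-rooted without one. If cowpea does likewise, I would be judging the spray on abnormal plants in both groups.

I will therefore order tubing for all thirty columns and for the borders, which must grow large enough to shade their neighbors. Each sleeve stays open underneath so that the mix can draw water.

I cannot assume cowpea responds as soybean does. The evidence covers a single system, and the mechanism is unknown. If we ever want to drop the tubing, I will first compare shoot mass and rooting depth in several columns of each kind.

The clay needs its own check, because a product that conducts water well can still spot leaves with dead tissue and kill plants early. I will take cowpea through to mature pods in this product before committing. At final harvest, I will also open a few unsprayed columns to see how deep the roots went.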